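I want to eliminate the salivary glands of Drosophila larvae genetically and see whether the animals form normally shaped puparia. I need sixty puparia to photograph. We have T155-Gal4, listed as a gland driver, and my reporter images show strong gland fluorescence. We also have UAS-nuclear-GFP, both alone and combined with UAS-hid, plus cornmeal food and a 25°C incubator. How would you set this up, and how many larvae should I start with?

Most people would begin by crossing T155-Gal4 to the hid stock, but that combination has left no larvae alive. The same is true of AB1, C147 and 34B. They probably express in essential tissues as well, so adding vials is unlikely to rescue the experiment. Larvae can pupariate without glands if their food is soft.

1. Order a GawB-derived hsp70-Gal4 line to use without heat shock. It is active in the glands throughout larval life, possibly because the vector contains a cryptic enhancer. A third-chromosome insertion is known to work. Verify the construct, as other heat-shock drivers may differ.
2. Cross it to your reporter alone. Examine every instar at your rearing temperature, and proceed if only the glands are green.
3. Cross it to your combined hid and GFP stock, keeping the reporter cross as a control.
4. Hold both at 25°C from egg laying until pupariation. Keep them under 30°C even on the microscope, since heat stress could switch on hid everywhere. Expression stays specific at 29°C, but the margin is slim. Heat shocks and Gal80ts shifts to 30°C or higher are ruled out.
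5. Feed both groups freshly mixed paste of about equal parts dry yeast and water, and never let it dry. The animals may be missing lubrication that saliva normally supplies.
6. Check that living hid larvae have no detectable glands while controls have obvious ones. Green nuclei in other organs signal unwanted induction.
7. Follow a pilot batch of hid hatchlings and calculate the fraction that pupariate. Take its lower confidence limit as p, then start at least 60/p hatchlings. A limit of 0.25, for example, would mean 240.

The support for this approach is qualitative. Use your pilot to learn the yield, any delay and when the glands vanish. Also remember, when interpreting puparial shape, that survival cannot exclude damage to dispensable tissues.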